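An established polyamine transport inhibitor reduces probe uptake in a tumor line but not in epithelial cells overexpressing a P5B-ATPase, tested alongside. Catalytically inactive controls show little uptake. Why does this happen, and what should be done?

Most likely the inhibitor blocks something in the tumor line other than the ATPase itself. Benzyl viologen, for example, can lower native uptake in one line yet miss uptake driven by overexpressed ATP13A4 in another. It may act on a cell-specific endocytic step upstream of the pump, though that is unproven. The inactive controls show that uptake needs the pump's activity, but not that the drug targets it. Alternatively, high transporter capacity or excess probe may be masking inhibition.

Try MGBG (10 µM, 30 minute pretreatment), a spermidine analog that competes for uptake. It reduces ATP13A4-driven uptake but isn't specific, so confirm that it lowers your wild-type signal while leaving the mutant unchanged. Excess unlabeled polyamine is another competition control. Both can harm overexpressers, so keep exposures short and check viability.

To test for masking, run an inhibitor dose response in both lines, using low probe concentrations and a short incubation within the linear range. Inhibition restored by lowering probe suggests competition, while inhibition restored by lowering expression suggests excess capacity.

If uptake stays resistant, knock down that ATPase in the tumor line. Unchanged, drug-sensitive uptake would support separate routes. Either way, use the inactive mutant and a working competitor as your assay controls.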